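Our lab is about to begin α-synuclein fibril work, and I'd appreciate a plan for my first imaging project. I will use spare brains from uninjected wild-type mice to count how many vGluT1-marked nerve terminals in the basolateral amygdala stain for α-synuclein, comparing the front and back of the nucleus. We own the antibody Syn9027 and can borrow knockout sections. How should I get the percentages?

Most people would stain with the antibody on the shelf, set a cutoff and count, and that is the right approach for your brains.

It becomes unreliable in mouse basolateral amygdala a month after fibrils are injected into the striatum. There, Syn9027 labels about three times as many vGluT1 terminals as the antibody Syn1, so both are needed. Your mice are uninjected wild types, in which the two antibodies both label most of these terminals and either serves for counting.

Stain the front and back sections in the same run for vGluT1 and Syn9027, with the knockout tissue alongside. Keep the microscope settings constant. Outline 20 terminals per image while viewing only vGluT1, so that α-synuclein brightness cannot influence your choice. Measure the Syn9027 signal in each outline and subtract background.

Set one cutoff from the knockout sections and calculate 100 × positive terminals / all terminals outlined. Average the images to obtain a front and a back value for each mouse, and compare these as pairs. Proceed with Syn9027 alone.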